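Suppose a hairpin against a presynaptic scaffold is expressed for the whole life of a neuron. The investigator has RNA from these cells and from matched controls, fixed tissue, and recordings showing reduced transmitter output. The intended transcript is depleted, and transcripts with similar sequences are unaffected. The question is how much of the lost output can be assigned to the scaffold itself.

Measure the scaffold's functional partners with the same priority as the scaffold. The need follows from how the deficit is produced.

To a first approximation, the change in output is aΔT + ΣbᵢΔPᵢ, where T is target abundance, each Pᵢ is a partner's abundance, and a and bᵢ are sensitivities. Assigning everything to T assumes that the sum is zero. Checking similar sequences cannot establish this, because partners may decline without any match to the hairpin. Nor must the sum be small: silencing fly Rbp can deplete Unc-13A nearly as far as silencing unc-13, while also reducing cac and Rim.

Each ΔPᵢ therefore needs an estimate. Take E^(control Ct − knockdown Ct), with E the amplification per cycle, and divide by its geometric mean across stable reference genes. Follow up decreases with synaptic staining. Discard a term only when its confidence interval excludes appreciable loss.

If a partner falls, the perturbation is combined, and isolating aΔT requires restoring or sparing that partner. Evidence beyond larval motor neurons is thin, so test for coupling in your own cells.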